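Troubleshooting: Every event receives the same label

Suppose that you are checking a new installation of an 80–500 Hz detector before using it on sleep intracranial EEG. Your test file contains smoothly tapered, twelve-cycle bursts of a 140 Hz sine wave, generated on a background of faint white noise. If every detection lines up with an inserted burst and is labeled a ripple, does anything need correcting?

No correction is needed. Blanket ripple labels are a concern in patients' slow-wave sleep macroelectrode recordings, where about a fifth of detected oscillations peak below 80 Hz before filtering. In your file, the frequency is fixed by construction at 140 Hz, well inside the ripple band, and no slower oscillation competes with it.

Finish the test normally. Match detections to insertion times, divide the number of bursts found by the number inserted to obtain sensitivity, and check for duplicates. Accept the ripple labels as correct.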